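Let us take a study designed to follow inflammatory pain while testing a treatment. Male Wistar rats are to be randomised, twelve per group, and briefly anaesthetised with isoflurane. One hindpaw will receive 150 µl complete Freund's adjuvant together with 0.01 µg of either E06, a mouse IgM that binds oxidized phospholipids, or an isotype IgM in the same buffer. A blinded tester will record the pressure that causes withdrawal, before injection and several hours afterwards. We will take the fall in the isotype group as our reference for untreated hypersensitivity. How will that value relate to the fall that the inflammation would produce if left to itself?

We expect the two falls to be essentially the same, so the isotype group is a fair reference for untreated hypersensitivity.

We might wonder whether the control IgM could itself alter the inflammation, for example by activating complement or binding some oxidized lipid nonspecifically. The dose makes this very unlikely. We are giving 10 ng, or roughly 10 femtomoles of pentameric IgM. Rat plasma contains on the order of a few hundred micrograms of IgM per millilitre, so even one microlitre of plasma entering the swollen paw brings in considerably more than we inject. An antibody with no relevant specificity adds almost nothing to that pool, while 150 µl of complete Freund's adjuvant provides an overwhelming inflammatory stimulus. The brief isoflurane exposure is shared by both groups and will have worn off well before testing.

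We should therefore see the usual marked drop in withdrawal pressure in the isotype group within several hours, and we can read a reliably smaller drop with E06 as an effect of its specific binding.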